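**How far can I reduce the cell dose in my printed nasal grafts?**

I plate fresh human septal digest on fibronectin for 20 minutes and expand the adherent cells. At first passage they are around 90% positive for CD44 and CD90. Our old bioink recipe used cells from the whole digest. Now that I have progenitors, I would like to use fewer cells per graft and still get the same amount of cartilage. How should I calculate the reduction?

**Best answer:** The natural first move is to treat marker positivity as progenitor purity and scale the dose down accordingly. However, unsorted and unattached cells reach similar positivity in culture and grow about as well. Your dish probably retained about half the digest, far more than articular experience suggests, and this fraction has shown no matrix advantage over unsorted cells. Keep your existing dose for now.

On your next preparation, reserve some unsorted suspension and collect the supernatant and rinses. Calculate attachment as (input − recovered cells) ÷ input, confirming under the microscope because handling losses exaggerate it.

Expand all three populations to the same passage and print them at equal density. After 21 days, compare glycosaminoglycan content, matrix staining, and collagens I and II. RNA alone will not settle this, especially as collagen results point in opposing directions. Whether unattached cells are multipotent is also unresolved, so run differentiation assays alongside.

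Evidence is limited and groups disagree, so repeat with several donors. Try lower doses only if attached cells consistently make more matrix.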